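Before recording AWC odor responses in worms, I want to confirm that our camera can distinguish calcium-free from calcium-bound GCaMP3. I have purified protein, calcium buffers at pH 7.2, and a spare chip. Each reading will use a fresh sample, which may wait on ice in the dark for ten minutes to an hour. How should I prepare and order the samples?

Cumulative bleaching is the usual concern, but you illuminate each sample only once.

The uneven wait catches the eye, because living things can carry their holding conditions into a measurement. Yeast kept longer in slow continuous culture, for instance, can later need more sugar just to maintain itself, for reasons unknown. In AWC, worms fresh from food can lack the odor-removal response that starved worms show, although findings vary between laboratories and need checking when live animals are used.

Such an effect requires a physiology that feeding or waiting can alter. Your samples are purified protein, with calcium set by the buffer, so take them in any convenient order. Dilute equal amounts into calcium-free and saturating buffers, and image both at the same temperature and exposure, flushing the chip between them. Subtract a buffer blank and compare the intensities.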